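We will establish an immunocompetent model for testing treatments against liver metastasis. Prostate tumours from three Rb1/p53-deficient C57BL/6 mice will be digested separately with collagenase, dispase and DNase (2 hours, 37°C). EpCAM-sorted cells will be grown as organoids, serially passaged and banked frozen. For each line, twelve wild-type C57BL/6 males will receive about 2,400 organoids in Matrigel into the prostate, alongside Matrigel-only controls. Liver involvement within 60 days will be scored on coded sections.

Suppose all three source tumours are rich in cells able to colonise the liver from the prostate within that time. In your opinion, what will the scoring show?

Organoid culture propagates tumour epithelium from many founding cells, and EpCAM sorting removes most stroma while retaining carcinoma cells. Their Rb1 and p53 loss is permanent, and returning them to the prostate of C57BL/6 males provides the native site in a genetically matched host.

Could passaging and freezing strip away metastatic ability? Culture does shift clone proportions, which matters most when the relevant cells are rare. Here they are abundant in all three tumours, so they would have to be strongly outcompeted or stably altered in each separate culture. Ordinary expansion and banking give little reason to expect that, and each graft of 2,400 organoids samples the population broadly.

I therefore expect all three lines to form prostate tumours and produce liver metastases within 60 days, probably in most successfully engrafted mice. The number and size of foci will vary between animals and lines, and the exact incidence cannot be predicted. Matrigel-only livers will be free of tumour. The design should provide a usable immunocompetent model for treatment studies.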